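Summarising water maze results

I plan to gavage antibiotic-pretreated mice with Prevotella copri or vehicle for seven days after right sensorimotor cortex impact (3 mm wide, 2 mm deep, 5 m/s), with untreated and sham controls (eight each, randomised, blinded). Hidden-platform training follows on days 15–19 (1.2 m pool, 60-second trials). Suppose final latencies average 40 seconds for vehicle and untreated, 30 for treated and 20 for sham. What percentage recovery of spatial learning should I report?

Recovery is the share of the injury deficit that treatment removes. The deficit is the vehicle latency minus the sham latency, or 40 − 20 = 20 seconds. Treatment removes 40 − 30 = 10 seconds, which is half. The matching vehicle and untreated means suggest that gavage and the carrier contributed little.

Latency also depends on swimming speed, which deserves a thought after a sensorimotor injury. For speed alone to explain these numbers, injured mice would have to swim at about half the speed of shams, and treated mice about a third faster than vehicle mice. That would be a gross motor impairment. After a one-sided impact, motor problems are greatest in the first week, and although fine paw placement can remain poor, swimming is usually close to normal by days 15–19. At a typical speed of roughly 20 cm/s, a mouse can cross your pool in about six seconds, so a 40-second trial is spent mostly searching. An impact 2 mm deep also exceeds the thickness of mouse cortex and commonly damages the hippocampus or its connections, making a real learning deficit the expected result. A small speed difference could shift the estimate somewhat, but is unlikely to create gaps this large. The speeds and path lengths from your tracking can go alongside the latencies as usual.

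With eight mice per group, the percentage will be approximate. Give the group means and their spread, test treated against vehicle across the training days with the mouse as the unit, and put a confidence interval on the ratio.

Report about 50% recovery of the injury-induced spatial learning deficit, measured by final escape latency and calculated as (40 − 30)/(40 − 20) × 100.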